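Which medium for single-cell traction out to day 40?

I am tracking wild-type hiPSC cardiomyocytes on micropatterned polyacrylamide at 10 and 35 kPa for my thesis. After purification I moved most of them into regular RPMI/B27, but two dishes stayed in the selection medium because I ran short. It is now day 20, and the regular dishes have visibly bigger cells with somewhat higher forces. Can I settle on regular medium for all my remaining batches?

Choosing today would probably give you the medium that does worse by day 40. Glucose-fed cells lead early, then lose force and die sooner, particularly at 35 kPa. Make those two dishes your default. Leave cells in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate from selection onward, including replating, and refresh it every other day. They need no recovery in glucose. Not every lab sees this advantage, so carry both groups to day 40 on both gels, comparing survival and each cell's force against its own baseline.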